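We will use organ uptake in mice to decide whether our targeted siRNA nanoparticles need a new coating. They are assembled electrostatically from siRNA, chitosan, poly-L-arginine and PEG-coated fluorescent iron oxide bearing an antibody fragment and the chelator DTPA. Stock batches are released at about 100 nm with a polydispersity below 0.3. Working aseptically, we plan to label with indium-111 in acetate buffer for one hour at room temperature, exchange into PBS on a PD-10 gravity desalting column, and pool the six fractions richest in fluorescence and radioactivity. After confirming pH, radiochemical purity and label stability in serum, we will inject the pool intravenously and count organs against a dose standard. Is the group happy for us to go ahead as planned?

Organ counts follow indium, so we first need the label to stay with the particles. Loose indium would bind transferrin, and small chelates would pass into urine, but DTPA labels readily in acetate at room temperature, and the purity and serum checks address those losses. Residual acid is similarly covered by the buffer exchange and pH measurement. Losses on the column should not bias uptake either, since a dose standard represents the material actually injected.

Size is less secure. The 100 nm specification belongs to the stock, while the mice receive particles that have passed through acetate, a column and PBS. Chitosan has a pKa near 6.5, so it goes from mostly charged in acetate to roughly a tenth charged at pH 7.4. Physiological salt also screens electrostatic forces to under a nanometre, and phosphate can bridge the polycations. Poly-L-arginine stays charged and PEG offers some protection, but an assembly held together by charge could still clump or rearrange.

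None of the planned checks would reliably show this. A PD-10 column separates large material from small molecules, so intact particles, modest aggregates and released iron oxide all emerge together. Because the dye and chelator both sit on the iron oxide, fluorescence and radioactivity would coincide in each case, and radiochemical purity could remain excellent. Yet aggregates are cleared rapidly by liver and spleen, and those several microns across lodge in lung capillaries. We could then blame the coating for a change introduced during labelling.

We would support injection once one check is added, which is to measure size and polydispersity by dynamic light scattering on the final PBS pool, after its usual wait before dosing. A rehearsal with nonradioactive indium will serve if the instrument cannot take active samples. We cannot say aggregation is certain, but it is plausible enough to threaten the coating decision. If the pool remains near 100 nm with polydispersity below 0.3, the mice can be dosed.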